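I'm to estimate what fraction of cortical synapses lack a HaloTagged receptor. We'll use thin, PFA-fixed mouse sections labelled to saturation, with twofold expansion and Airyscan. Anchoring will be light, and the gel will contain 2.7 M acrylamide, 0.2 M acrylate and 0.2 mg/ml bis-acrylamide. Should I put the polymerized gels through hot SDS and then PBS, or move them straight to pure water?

Incomplete labelling is the standard objection to counting negatives, but saturation takes care of that.

What separates the routes is that one disassembles the structures on which the marker depends for its place in the sample. Any procedure that does this can carry marker away, and when the result is a count of absences, each object pushed below threshold becomes a false finding.

For me, those objects are synapses with few receptors. The dye has no hold on the gel except through protein, so any receptor freed by denaturation takes its fluorescence with it. I could overestimate the receptor-free fraction, with no known loss factor to correct by. PBS would also give less separation between synapses.

The first route would be worth that risk if water necessarily split or overexpanded intact tissue. But this formulation can bring unsoftened sections to about twofold, and no further, without visible cracks. Light anchoring, little acrylate and the tissue's own integrity probably all matter, so I won't adjust any of them.

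I'll take the second route: 0.033 mg/ml acryloyl-X for 1 hour, 30 minutes in gel solution on ice, polymerization for 1 hour at 37°C, and three 1-hour washes in pure water.

The record elsewhere is uneven, and nobody has isolated why. One section goes first. I'll proceed if it shows no cracking or distortion, about double the landmark spacing, and much the same summed fluorescence over matched regions once background is removed.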